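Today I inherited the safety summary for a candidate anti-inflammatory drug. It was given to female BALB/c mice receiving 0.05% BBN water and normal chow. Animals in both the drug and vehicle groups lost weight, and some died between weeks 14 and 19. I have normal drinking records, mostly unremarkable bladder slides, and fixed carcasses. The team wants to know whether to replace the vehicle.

Blaming the vehicle could mislabel cancer deaths as toxicity. My first suspect is invasive carcinoma of the ureter or renal pelvis, which bladder slides cannot show. Under these conditions it affects some 85–90% of evaluable BALB/c females by 17–20 weeks, against under 20% for bladder cancer, and deaths this early are common. I will have both kidneys and whole ureters sectioned from every carcass, and verify the feed, since diet can redirect tumors. The link to death is inferred from sparse evidence, so without invasive tumors I will investigate other causes.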